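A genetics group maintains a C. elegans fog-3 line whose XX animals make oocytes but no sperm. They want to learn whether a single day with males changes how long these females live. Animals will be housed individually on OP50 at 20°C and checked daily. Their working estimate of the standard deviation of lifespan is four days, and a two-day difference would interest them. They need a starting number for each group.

Each female contributes an age-related death only if nothing else removes her first. Let r, h and w be the fractions lost to vulval rupture, internal hatching and desiccation on the wall. Each animal has one fate, so the retained fraction is p = 1 − r − h − w, and N animals yield about Np usable deaths.

Ordinary hermaphrodites have p above 0.9, but spermless fog-2 females are the closer guide. In virgins, h is zero and w is only around 0.01, which makes a high p look likely. However, r can exceed one half. Brief mating brings r close to zero while raising h to about one half, because stored sperm can outlast the ability to lay eggs. Either way, p comes to about 0.40–0.45.

Next, the difference between two means, each based on D deaths with standard deviation s, has standard error s√(2/D). For 80% power at two-sided 5% significance, the true difference d must equal about 2.8 standard errors. Rearranging gives D ≈ 16(s/d)², and therefore N ≈ 16(s/d)² / p.

Here D is 64, so N is 160 at p = 0.40, or 194 at a cautious 0.33. Unsuccessful mating is an additional filter. If a fraction m mate, set up N/m pairings, which means 229 for N = 160 and an assumed m of 0.7.

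These values of p are provisional. Results for fog-2 are mixed across laboratories, and another feminizing mutation may behave differently. Fix a definition of rupture, such as intestine extruding through the vulva, then follow a fog-3 pilot through its whole lifespan, dating and classifying every loss. Substitute the measured fractions.

Finally, equal p does not imply equal selection. Tabulate r, h and w for each group, and describe retained lifespans as conditional on avoiding rupture and hatching. Because censoring these events may also bias the answer, repeat the comparison treating both as deaths.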